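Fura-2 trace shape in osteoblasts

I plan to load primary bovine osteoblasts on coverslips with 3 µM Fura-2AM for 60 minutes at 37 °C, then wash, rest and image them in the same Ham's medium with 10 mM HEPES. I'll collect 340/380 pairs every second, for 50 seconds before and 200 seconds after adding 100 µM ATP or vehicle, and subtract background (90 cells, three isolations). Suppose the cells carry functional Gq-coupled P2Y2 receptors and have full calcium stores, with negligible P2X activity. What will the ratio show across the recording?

Fura-2AM crosses the cell membrane and is cleaved by esterases, trapping the calcium-sensitive dye inside. Calcium binding increases its fluorescence when excited at 340 nm and decreases it at 380 nm, so the background-subtracted ratio rises with cytosolic calcium, largely independently of dye loading and cell thickness. ATP acting on P2Y2 activates Gq and phospholipase C, producing IP3, which releases calcium from the endoplasmic reticulum within seconds. At 100 µM, ATP should give a near-maximal response.

Osteoblasts are mechanically sensitive, so could the medium or the handling produce a rise that passes for an ATP response? It would have to begin at the moment of addition and occur only on the ATP coverslips. Here the cells are rested and imaged in the same buffered medium, the baseline would reveal any activity caused by illumination, and the vehicle cells receive the same addition and light exposure. Any disturbance is therefore shared and should be small beside the receptor response.

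For the first 50 seconds, the ratio will be low and steady. Within a few seconds of ATP reaching the cells, it will climb steeply as the 340 signal rises and the 380 signal falls, peaking roughly 5 to 20 seconds after addition. One pair per second will resolve this well. The ratio will then decline over roughly one to two minutes as the stores empty, the receptors desensitise and pumps clear the calcium. By 200 seconds after addition, it should be near baseline or on a low plateau supported by store-operated entry. Some cells may oscillate during the decline, although averaging all 90 will smooth this out.

Vehicle traces should stay essentially flat, with at most a small blip on addition, while the ATP average shows a sharp peak followed by a slower decay.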